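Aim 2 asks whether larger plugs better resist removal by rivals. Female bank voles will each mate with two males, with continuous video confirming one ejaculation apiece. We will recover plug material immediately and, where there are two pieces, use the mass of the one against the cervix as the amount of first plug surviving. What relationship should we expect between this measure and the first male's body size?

Review: Unequal numbers of ejaculations would ordinarily worry me, but the video rules them out.

The weak assumption is that a physically separate object has a single origin. A later addition can bond to an earlier residue and stay with it when the rest breaks away, so the apparent remnant includes its own replacement.

This happens in bank voles, whose cervical piece can hold both males' protein while the rear piece holds just part of the second male's plug. Expect survival to be overstated. A first plug that was largely removed could seem to have resisted well, and a trend with body size could partly reflect the rivals. I wouldn't predict a slope.

Since a clean division doesn't establish ownership, treat both individual masses as unmeasurable in suspected mixed plugs, and report how many you exclude. Keep those cases in the analysis of whether a plug was retained, marked unconfirmed if judged by appearance. For your predictor, weigh each male's plug from a single mating after at least a week's rest.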